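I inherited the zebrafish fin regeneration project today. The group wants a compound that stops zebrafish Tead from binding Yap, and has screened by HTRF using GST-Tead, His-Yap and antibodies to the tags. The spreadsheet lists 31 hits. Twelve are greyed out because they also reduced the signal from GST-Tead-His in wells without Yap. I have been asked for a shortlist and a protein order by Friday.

Tead was still in the wells used to grey out those twelve. If a compound binds Tead, I cannot assume it would leave that signal alone. I am tempted to argue that a small ligand would barely move two tags on one chain, but GST dimerises, and binding might change transfer between chains. That is only a hypothesis, yet I have no grounds to call these artefacts, so all 31 stay for now.

I need to order GST-His and some Tead without GST. I will titrate GST-Tead-His to the screen's signal, then use GST-His at that concentration with the same antibodies and buffer. Each hit gets a dose response in all three assays. I will scale the 665/620 ratios so that vehicle is 0% inhibition and background is 100%, and look at donor emission separately.

Anything inhibiting GST-His at comparable doses goes. Grey rows that spare it go to thermophoresis on GST-free Tead, beside the hits flat in both controls. They could still be aggregating or unfolding Tead, so I will also want bait-normalised co-immunoprecipitation and a cellular Tead reporter before treating fish.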